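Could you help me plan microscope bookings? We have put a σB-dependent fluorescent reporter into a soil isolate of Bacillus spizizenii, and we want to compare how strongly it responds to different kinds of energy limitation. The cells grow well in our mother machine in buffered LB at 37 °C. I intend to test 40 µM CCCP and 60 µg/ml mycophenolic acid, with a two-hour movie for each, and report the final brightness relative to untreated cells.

Book an overnight session for mycophenolic acid. In B. subtilis, your dose takes some 190 minutes to produce half its eventual signal, which then remains elevated. CCCP gets halfway in some 20 minutes and later subsides. A two-hour endpoint could underestimate both, catching one before it has risen much and the other after its peak.

Those figures are only a starting guess for your isolate, so establish its own timing.

First, run dye through the tubing to learn when new medium reaches the cells. Allow 10–12 hours of growth if you load stationary-phase cultures, and record a baseline.

Next, film mycophenolic acid treatment at 10-minute intervals for no less than 10 hours, continuing if fluorescence is still increasing. Divide the mean rise above baseline by the maximum rise. Once that ratio stays over about 0.9 and the trace is level, average five frames per lineage and subtract its baseline.

For CCCP, image frequently from arrival and measure the peak. Report amplitude and half-rise time for both compounds.

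Run solvent-only and imaging-only controls too, since blue light may activate σB through YtvA.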